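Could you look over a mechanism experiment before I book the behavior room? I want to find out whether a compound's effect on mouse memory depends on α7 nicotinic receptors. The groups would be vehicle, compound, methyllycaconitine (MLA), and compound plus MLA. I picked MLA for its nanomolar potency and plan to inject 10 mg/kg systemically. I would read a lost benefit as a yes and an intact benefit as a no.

You chose the blocker by its potency in vitro, but you are injecting it to act in the brain. On the slim evidence available, that dose occupies only about a sixth of mouse brain α7 receptors. An intact benefit would therefore be inconclusive, although a properly controlled loss would still support α7.

Why so low? Probably MLA enters the brain poorly. It is also possible that the measurement understates blockade in the living mouse, for instance if MLA comes off during tissue preparation. Your decision is the same under either explanation, because a negative result needs evidence that the blocker worked.

Experience with MLA is mixed across labs, so add a known selective α7 agonist, with and without MLA, under your exact conditions. If its advantage over vehicle persists, your regimen cannot exclude α7.

A workable alternative is to choose by measured brain occupancy. NS-6740 occupies nearly all the receptors at 10 mg/kg subcutaneously. Give it the same agonist control and a blocker-only group, and answer "no" only once the control agonist has been blocked.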